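Channel blockers are meant to tell us how much calcium enters a neuron through each kind of channel. But block N-type channels in certain dendrites, and calcium entry rises. Those channels also activate potassium channels that end the voltage spike, so the spike lengthens and other routes admit more.

In petals, repeated iodide treatment is meant to reveal what hydrogen peroxide does by removing it. It also raises the superoxide signal, and nobody knows why. The connection between these cases is logical: a second change prevents us from reading the outcome as a test of the first.

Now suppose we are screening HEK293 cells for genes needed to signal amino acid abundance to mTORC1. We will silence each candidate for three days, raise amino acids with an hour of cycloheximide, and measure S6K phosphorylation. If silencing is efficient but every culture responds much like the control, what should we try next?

Like those blockers and scavengers, our drug does more than its assigned job. It raises amino acids, but also leaves decaying inhibitors unreplaced. Just as the longer spike conceals a channel's real contribution, losing an inhibitor could activate mTORC1 despite a broken sensing pathway. We might discard good candidates.

Cycloheximide rapidly depletes NPRL2, part of GATOR1, the complex that restrains mTORC1 when amino acids are scarce. The tagged, overexpressed protein has a half-life of about a quarter of an hour. Its loss isn't proven to cause the activation, but we cannot assume that amino acids explain it all.

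Fortunately, we can deliver our stimulus directly. Retest the same candidates without cycloheximide, starving for 50 minutes and restoring amino acids for 10. Wherever a translation block remains necessary, track NPRL2 alongside phosphorylation from the first five minutes.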